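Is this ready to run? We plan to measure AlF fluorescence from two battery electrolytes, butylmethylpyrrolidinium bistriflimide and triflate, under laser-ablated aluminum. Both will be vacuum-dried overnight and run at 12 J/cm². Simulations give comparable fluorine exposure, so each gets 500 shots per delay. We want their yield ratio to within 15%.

**Best answer:** Your shot count assumes that a relationship established for one kind of sample holds for another. That tends to make the two look too alike on paper. Cell biologists meet this when they expect a cholesterol transporter to contribute as much with mouse serum as with human serum, and overshoot severalfold.

You are lending triflate the yield per exposed fluorine of bistriflimide. I suspect that you'll get mostly baseline and no usable ratio, although your cation may change the numbers.

In imidazolium salts, the anion alone can make a more than tenfold difference. Triflate gives 0.07–0.10 of bistriflimide's signal even with comparable CF₃ exposure, while far less exposed tetrafluoroborate gives roughly the full amount. So measure your own ratio r first, alternating both liquids near 42 J/cm². Scale the shots by 1/r for shot noise or 1/r² for background. At r = 0.1, your 500 becomes 5,000 or 50,000.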